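A tool aimed at a whole population usually misses some members, and how many depends on circumstances.

Electroporate mast cells with a gene that boosts secretion, and those that receive no plasmid carry on as before. Measure the whole well with half the cells transfected, and you see about half the effect.

Or graft fluorescent human neural progenitors into a mouse brain. Some switch off their reporter as they become neurons, so recording only glowing cells overlooks them, possibly understating maturity. In both cases, assumed coverage exceeds real coverage.

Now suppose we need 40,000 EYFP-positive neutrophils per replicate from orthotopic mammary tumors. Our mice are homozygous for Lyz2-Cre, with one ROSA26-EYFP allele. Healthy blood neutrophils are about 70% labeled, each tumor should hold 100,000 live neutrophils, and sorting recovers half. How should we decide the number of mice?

Our only coverage figure comes from somewhere we won't be sampling, and coverage needn't travel. Blood is like the progenitors before grafting, and the tumor like the graft. Trusting blood, we would allow two mice and could fall well short.

Lyz2-Cre labeling can be far lower in mammary tumors, even in homozygotes: about 20% of neutrophils, and half of monocytes, macrophages and CD11b+ dendritic cells. Nobody knows why, and laboratories' results differ. So budget provisionally for 10,000 cells per mouse, or four mice, and run a pilot at your endpoint. Gate by surface markers, then score EYFP against a Cre-negative tumor-bearing control. Include blood and lung, where alveolar macrophages should be almost all positive, and recalculate with your own tumor fraction.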